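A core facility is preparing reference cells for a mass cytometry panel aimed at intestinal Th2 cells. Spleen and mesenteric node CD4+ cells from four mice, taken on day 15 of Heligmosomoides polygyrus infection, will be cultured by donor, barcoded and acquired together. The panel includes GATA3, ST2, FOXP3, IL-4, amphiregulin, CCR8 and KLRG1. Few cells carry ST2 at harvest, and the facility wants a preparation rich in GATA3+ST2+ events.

**Question 1. Should the facility add IL-33 to an ordinary Th2 polarization?**

No, because that culture contains anti-CD3/CD28. These donors' Th2 cells were primed during infection and now need a tissue cue. Triggering their antigen receptors again expands GATA3+ cells that largely lack ST2, and worm antigen does the same. IL-33 rescues little, so ST2+ cells end up both rarer and fewer than without the antibodies. The mechanism is unknown, but the loss occurs in the well, and no choice of cytometer can recover it. IL-4 and anti-IFN-γ are simply unnecessary.

**Question 2. How should each donor's cells be grown?**

Place 1.2 mL of total CD4+ cells, at 0.5 million/mL, in each well of an uncoated 12-well plate. Skip ST2 selection, since many negative cells convert. Use RPMI 1640 containing its usual 1.1 mM or so of arginine, 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin, without metabolic inhibitors. Supply human IL-2 at 100 U/mL and mouse IL-33 at 25 ng/mL on day 0, and collect on day 5. TSLP raises yield only alongside IL-25, each at 25 ng/mL, but the resulting cells are less well described, which is a drawback in reference material.

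**Question 3. What would show that the preparation is suitable?**

Give each donor an IL-2-only well and an anti-CD3/CD28 well under separate barcodes. Count live cells before pooling, then multiply by the GATA3+ST2+FOXP3− fraction to rank conditions. Look for increased CCR8 and a KLRG1+ subset. Following PMA/ionomycin, amphiregulin should appear in around four fifths of IL-4+ cells, against half with IL-2 and hardly any with the antibodies. Secreted amphiregulin separates the cultures more cleanly. Finally, stain real intestinal cells too, because they carry more CCR8 than these substitutes. Donors with other infections would need fresh validation.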